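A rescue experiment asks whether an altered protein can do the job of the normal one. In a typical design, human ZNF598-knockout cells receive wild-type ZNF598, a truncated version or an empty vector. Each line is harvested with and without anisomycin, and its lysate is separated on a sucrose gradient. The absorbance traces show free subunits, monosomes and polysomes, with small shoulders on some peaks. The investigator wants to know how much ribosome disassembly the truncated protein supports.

Judge rescue by the return of the anisomycin-induced shift from polysomes into both 60S and 80S, because this is what ZNF598 loss suppresses. The shoulders, called halfmers, are mRNAs carrying an extra 40S subunit. They resemble splitting products, but anisomycin produces them in knockout cells too. Counting them as activity would credit even a dead protein with some function, so describe them separately.

Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, trimming the shoulders consistently. Keep 80S even though simple splitting predicts only free subunits. Within each line, subtract the unstressed fraction from the stressed fraction to obtain Δ. For each region, percentage rescue is 100 × (Δtruncated − Δempty)/(Δwild-type − Δempty). Average the regions in which the two controls differ by clearly more than biological replicates do.

Compare expression levels and unstressed traces as well, since altered translation can change the response. The pattern rests on gene deletion in one cell line, so confirm that wild-type rescue restores all three changes in yours.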